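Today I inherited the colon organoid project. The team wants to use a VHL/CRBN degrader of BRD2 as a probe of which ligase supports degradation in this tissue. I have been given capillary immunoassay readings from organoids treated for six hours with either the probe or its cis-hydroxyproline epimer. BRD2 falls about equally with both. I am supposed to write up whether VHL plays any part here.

My first thought is that VHL does nothing, but I only know what went into the medium. If the epimer accumulates better in these cells, its working CRBN arm could cover a large VHL contribution, or even overshoot it. I cannot answer from these readings.

What I need most is the same probe with and without functional VHL. I will request matched knockout organoids and compare potency and maximal degradation rate against wild type, using independent clones so that I don't mistake a clone's quirks for VHL dependence. If editing fails, I can pretreat with 20 µM VH298, provided I show that it stops a VHL-only degrader. Viability won't serve, since BET inhibition alone can slow growth.

I also need CRBN tracer IC50s for each compound in live and lysed organoid cells, with live readings on either side of six hours. If the lysates agree and live divided by lysed comes out lower for the epimer, I will suspect greater exposure. The precedent is slim, and I shouldn't presume it carries over to organoids. Meanwhile, my write-up will leave VHL's role open.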